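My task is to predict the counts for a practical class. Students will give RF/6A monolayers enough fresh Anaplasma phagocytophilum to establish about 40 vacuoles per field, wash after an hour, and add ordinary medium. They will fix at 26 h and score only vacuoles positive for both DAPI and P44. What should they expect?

Mistaking debris for bacteria is the usual fear, but the double stain deals with that.

What bothers me is assuming that whatever forms early will still be there tomorrow. Things that accumulate can also clear, making a late reading too small. Fat trapped in a fly gut by blocking export is abundant at six hours and much reduced after a day.

The vacuoles are my fat droplets, and the students would underrate the inoculum. In these cells, release begins at about 18 h, eliminating primary vacuoles while seeding small secondary ones. I expect something nearer 10 than 40, though multiplying by four would not give a trustworthy titer.

To keep the full count, I will add chloramphenicol to 105 µM in every well at 16 h and leave it there until the class fixes at 26 h.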